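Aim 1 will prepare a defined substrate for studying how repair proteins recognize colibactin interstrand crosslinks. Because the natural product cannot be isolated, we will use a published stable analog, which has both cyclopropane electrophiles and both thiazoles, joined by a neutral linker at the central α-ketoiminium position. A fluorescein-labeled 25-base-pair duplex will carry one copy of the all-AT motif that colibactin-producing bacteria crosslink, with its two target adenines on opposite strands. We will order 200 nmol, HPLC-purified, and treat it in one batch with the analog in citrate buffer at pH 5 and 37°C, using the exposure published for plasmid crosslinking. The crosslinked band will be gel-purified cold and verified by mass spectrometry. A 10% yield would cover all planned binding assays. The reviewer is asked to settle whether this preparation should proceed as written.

The exposure comes from plasmid crosslinking, so I need to consider what that result measures. In the usual denaturing assay, one crosslink anywhere among thousands of base pairs holds the strands together and scores the whole molecule as positive. A strong signal is therefore compatible with very little reaction at any particular site. My duplex offers one intended site, and I need a tenth of the molecules to react there.

Would the analog favor that site strongly enough? It retains both cyclopropanes, so it has the necessary chemistry. But the motif belongs to the bacterial product, whose central iminium is positively charged. AT-rich minor grooves are narrow and strongly electronegative, so that charge plausibly helps select the sequence and position both electrophiles. A neutral linker could weaken binding, shift the preference or leave mostly monoadducts. I cannot call that a certain failure, but neither the plasmid result nor the bacterial motif establishes the yield. The much larger quantity of DNA could also leave the published drug concentration limiting.

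The other conditions trouble me less. Mild acid favors the alkylation, and a typical 25-mer should remain paired at 37°C with adequate salt. Adenine adducts can depurinate, but cold purification limits further loss. The final verification is less reassuring, because a crosslink at another position could give the same slow band and the same intact mass. It also comes only after all the material is spent.

I am confident this should not proceed as one batch. I would first treat about 1 nmol from a small synthesis at the intended preparative concentrations, over a short range of analog doses and times, and map the crosslinked adenines by heat and alkaline cleavage, reading both strands. I would order the 200 nmol only if the recovered yield of correctly placed crosslink reaches 10%.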